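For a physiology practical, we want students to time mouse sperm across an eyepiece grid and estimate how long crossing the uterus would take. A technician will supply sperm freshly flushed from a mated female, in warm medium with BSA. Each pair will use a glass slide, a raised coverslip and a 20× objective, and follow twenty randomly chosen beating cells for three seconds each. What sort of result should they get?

Best answer: The exercise assumes that a beating cell is free to travel. Near a solid surface, that depends on whether your anti-stick ingredient works for those particular cells, and success with one preparation needn't carry over to another. Stuck cells look lively while contributing almost no distance.

Albumin's good reputation comes from epididymal sperm. Yours are ejaculated, and have probably had their surfaces changed by the male's accessory glands. Students will get too low a speed and too long a crossing time. Telling them to pick only the travellers would give them a subset that may not be representative.

Expect around fifteen of every twenty to be stuck to the glass by the head for some or all of the time, BSA notwithstanding. Letting the sample stand won't rescue the class, as many remain attached two hours later. Prepare a nonadhesive surface beforehand. A reasonable first attempt is to dip warm slides and coverslips in molten 0.5–1% agarose, drain and dry them, and rehydrate with warm medium before loading. Rehearse with a fresh uterine flush on both coated and plain slides. Adopt the coating if only about two in twenty attach and the tails beat as strongly as before, then have students time the free cells and tally the attached ones.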